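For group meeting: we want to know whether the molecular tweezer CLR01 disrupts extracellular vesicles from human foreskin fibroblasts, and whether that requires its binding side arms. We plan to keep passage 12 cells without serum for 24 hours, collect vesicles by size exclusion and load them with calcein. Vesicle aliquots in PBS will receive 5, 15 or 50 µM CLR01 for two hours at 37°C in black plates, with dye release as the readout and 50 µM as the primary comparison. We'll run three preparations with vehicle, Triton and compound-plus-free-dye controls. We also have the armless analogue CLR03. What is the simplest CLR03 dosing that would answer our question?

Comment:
Our CLR01 series asks whether the vesicles leak and at what concentration. CLR03 has the narrower job of showing whether the same effect occurs without the side arms. Since we have already named 50 µM as the primary comparison, one matched concentration should do, unless something about these compounds makes that match misleading.

Charge is the first candidate. CLR03 retains the central unit and its two phosphates while lacking the walls that form the binding cavity, so equal molarity supplies essentially equal charge. Neither compound will appreciably change the ionic strength or osmolarity of PBS at this dose. Might CLR03 act at a lower concentration yet appear inactive at 50 µM? That would require something like precipitation or aggregation, which is unlikely for a small, soluble anion. Going higher would tell us about weak activity outside the range we care about.

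We also wondered whether protein could soak up CLR01 through exposed lysines and arginines, making the free concentrations unequal. Serum-free collection and size exclusion remove most competing soluble protein, and any remaining binding would tend to weaken CLR01 rather than manufacture an advantage over its analogue. Optical interference could differ between the two because their aromatic frameworks differ, but our compound-plus-free-dye controls already address that. Vehicle accounts for spontaneous leakage over two hours, and Triton shows whether each preparation has a usable release signal. None of this gives us a reason for a second titration.

We'll use CLR03 at 50 µM only, in the same vehicle and on the same plate as CLR01, for two hours at 37°C in all three preparations, with the controls as planned. Release with CLR01 while CLR03 stays near vehicle would support a requirement for the arms, and similar release with both would argue against it. If neither releases dye, we have no disruption to explain under these conditions. We are confident that this single dose is enough for the question asked.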